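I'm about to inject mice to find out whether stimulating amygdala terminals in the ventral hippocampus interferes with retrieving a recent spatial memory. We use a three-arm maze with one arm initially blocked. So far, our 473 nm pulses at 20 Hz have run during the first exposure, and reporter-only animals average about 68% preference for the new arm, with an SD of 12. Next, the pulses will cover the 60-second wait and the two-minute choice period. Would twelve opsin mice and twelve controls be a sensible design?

Hold the opsin injections until you know that controls still prefer the new arm under the new timing. Light that is harmless during first exposure can take reporter-only mice down to about 50% when it runs through the wait and choice. For now, I would expect 50–55% from yours.

Start by making the light less noticeable. Put an opaque cover over the connector and implant, and let the mice get used to the pulses outside the maze. The reasoning is that flashes may draw attention from exploration that earns no reward. Both that explanation and these precautions are unconfirmed, and the warning itself rests on little evidence.

The decisive step is therefore a pilot. Tether three groups of reporter-only mice. Give one no light, one your old timing, and one your new timing. If you must reuse animals, counterbalance the order and leave weeks between sessions. Score new-arm time divided by time in both goal arms, and go forward only if the new timing gives a mean convincingly above half.

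Next, size the experiment from that condition. Subtract 50 from its mean and multiply by the proportion of preference you expect to eliminate, giving D. You need around 16 × SD²/D² per group for 80% power with a two-sided 5% test. Twelve would be ample for abolishing an 18-point preference. Abolishing a four-point preference would take about 144 per group.

If the pilot hovers at chance, keep this maze for encoding questions with light during first exposure. Move the retrieval question to object recognition or rewarded alternation in a T-maze, accepting that the memory demands differ somewhat.

Finally, when the full dataset arrives, compare each schedule's controls with 50% before comparing them with opsin mice. Should everyone be at chance, describe the assay as unsuccessful and draw no conclusion about these terminals.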